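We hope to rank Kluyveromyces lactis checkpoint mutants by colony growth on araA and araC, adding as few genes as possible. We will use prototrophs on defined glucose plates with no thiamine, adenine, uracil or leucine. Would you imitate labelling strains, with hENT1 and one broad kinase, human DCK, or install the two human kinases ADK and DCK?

Copying a design made for other compounds also copies its assumptions about where they get stuck. If your compounds stall during conversion inside the cell, faster delivery mostly supplies more unconverted material.

The imitation spends a gene on transport and relies on deoxycytidine kinase for araA, one of its poorer substrates. Your araA ranking could flatten, hiding real defects.

I would try the second option. Baker's yeast of the W303 background admits enough of both drugs on this medium; what it mainly lacks is their initial phosphorylation, and human adenosine kinase plus deoxycytidine kinase is sufficient to sensitise it. K. lactis has its own transporters, so that is only a lead. Make the pair in your parent and a Pol δ proofreading mutant, and compare them with kinase-free cells over a dose series starting around 10–20 μM. Selective inhibition of the engineered mutant would justify omitting hENT1. If both proteins are expressed but responses remain faint, add it.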